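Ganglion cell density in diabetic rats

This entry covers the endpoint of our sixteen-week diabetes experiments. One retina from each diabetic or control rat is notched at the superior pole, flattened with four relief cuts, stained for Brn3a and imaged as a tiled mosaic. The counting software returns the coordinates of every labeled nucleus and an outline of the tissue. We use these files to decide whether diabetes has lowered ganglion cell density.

Most people first divide each mount's count by its outlined area. That compares different parts of the retina, because dissection removes a variable amount of the cell-poor edge, possibly more in diabetic eyes. Losing 15% of the area at one-third of the mean density raises apparent density by about 12%, which could conceal real cell death. It also lowers the total count by 5%, so totals are no remedy. Measure only the anatomical region that every mount retains.

1. Put all images on one scale, mark the optic disc and superior notch, and exclude relief cuts from the outlines. These landmarks stay put however much edge is lost.
2. Express each tissue pixel as a distance from the disc and an angle from superior, so positions correspond between eyes.
3. Bin the pixels into thin rings and sort each ring by angle. Drop the empty pixels within cuts and lay each ring out as a centered row, carrying the counts along. Otherwise, differently placed cuts would shrink the overlap. Leave holes and folds in place as missing data.
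4. Align all masks from both groups at the disc and take their intersection. This step matters most, because it makes every animal contribute the same territory.
5. Divide each retina's count inside the intersection by the intersection's area. Test one value per rat, since the animal is the experimental unit.
6. Subtract each mount's area from the union of all masks, which approximates an intact retina, and compare missing tissue between groups. Inspect the margins, because small eyes and shrinkage also reduce area.
7. Report whole-mount and common-region densities together. The usual size of this bias is not established, but a difference that shrinks after restriction suggests unequal coverage.
8. Subtract the mean control density map from each retina's map, since averages can hide consistent local deficits.

State that the conclusion does not cover the excluded periphery.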